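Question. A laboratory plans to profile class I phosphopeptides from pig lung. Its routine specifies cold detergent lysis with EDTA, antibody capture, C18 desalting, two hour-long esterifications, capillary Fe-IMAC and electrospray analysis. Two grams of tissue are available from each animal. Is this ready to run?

Model answer. The plan assumes that a desalted extract behaves like pure analyte. Accompanying substances often depress a response, much as small solutes in blood plasma restrain its digestion by a protease.

Here, detergents and polymers retained by C18 probably suppress ionization, and hydrophilic peptides may be lost. By analogy with human samples, the lung's repertoire could be underestimated, so revise first.

Test a hydrophilic interaction (HILIC) tip against C18 on a divided sample, keeping whichever identifies more. Load HILIC in 90% acetonitrile/20 mM ammonium formate, pH 3, and elute with 50% acetonitrile/0.2% acetic acid. Prevent DNA blockages with 100 U/mL Benzonase and 2 mM MgCl₂ at lysis, omitting the EDTA, which binds magnesium. Shorten each esterification to 15 minutes to reduce side products.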